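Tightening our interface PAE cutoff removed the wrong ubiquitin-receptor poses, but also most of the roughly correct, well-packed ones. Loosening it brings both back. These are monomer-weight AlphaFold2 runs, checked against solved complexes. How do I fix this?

Keep the loose cutoff as a first pass, then rank the survivors by Rosetta interface energy. Monomer weights can place ubiquitin about right while remaining unsure of it, so no single PAE threshold is likely to separate your two groups. Wrong poses often barely touch, so energy tends to separate them better, though this may not hold for every system and needs checking on your solved complexes.

Run FastRelax with backbone and side chains constrained to their starting coordinates and ramping off, because small clashes make nearly correct poses score terribly. Then run InterfaceAnalyzer with REF15 and sort by cross-interface energy, most negative first. About −16 Rosetta units is a starting cutoff, but it depends on interface size and relaxation protocol. Compare shape complementarity and buried unsatisfied polar groups too, and don't discard a good-energy pose for middling confidence alone.

Also check how you calculate PAE, since averaging over all interchain pairs lets floppy regions swamp a small interface. Use only residue pairs within about 8 Å, exclude any linker and ubiquitin's flexible tail, and inspect both PAE directions.

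If the groups still overlap, rerun with AlphaFold-Multimer v2.3, using all five models, five seeds and up to 20 recycles. Trim receptors to their binding domains and rank by ipTM. If you must keep monomer weights, try more seeds and recycles, cluster the poses, and favour those that recur. Contact with the Ile44 patch is useful supporting evidence, though it will penalise genuine noncanonical binders.

Plot each candidate score, including plain interface area, against DockQ for your solved complexes, counting 0.23 or above as roughly correct. Hold out whole receptor families when choosing thresholds, so that you don't just fit the benchmark.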